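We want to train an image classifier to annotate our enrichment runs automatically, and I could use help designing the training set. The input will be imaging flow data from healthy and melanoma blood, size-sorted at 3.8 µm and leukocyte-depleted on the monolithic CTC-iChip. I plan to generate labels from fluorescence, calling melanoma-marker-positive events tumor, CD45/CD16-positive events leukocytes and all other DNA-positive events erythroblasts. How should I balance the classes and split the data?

Change the labels before balancing anything, because your erythroblast class would consist largely of bare nuclei. In this product they form about half of the nucleated background, with true erythroblasts far behind. DNA dye stains both. A model would learn your mistaken label and could still score well, since the test set would share the error.

Acquire the training runs with concanavalin A, glycophorin A and CD41 added to your panel. Among DRAQ5-positive, tumor-marker-negative events, label those with concanavalin A alone as bare nuclei. Label those with only CD45/CD16 as leukocytes and those with only glycophorin A as erythroblasts. For megakaryocytes, require CD41 alone, in a continuous pattern with matching brightfield morphology, because spots of CD41 are attached platelets. Leave ambiguous events unassigned.

Then split by donor, so that nobody contributes to both training and testing. Upweight rare classes during training and keep natural proportions in the test set. Train on five labels: tumor cell, bare nucleus, leukocyte, erythroblast and megakaryocyte.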